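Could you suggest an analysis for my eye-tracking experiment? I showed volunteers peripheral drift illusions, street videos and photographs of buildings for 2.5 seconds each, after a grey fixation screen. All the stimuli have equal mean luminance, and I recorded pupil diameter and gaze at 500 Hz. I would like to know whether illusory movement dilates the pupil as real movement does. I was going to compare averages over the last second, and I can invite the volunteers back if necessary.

Make your primary score the baseline-corrected mean over the entire 2.5 seconds, for every category. The opening period holds more than a light reflex, since responses can become category-specific at around 350-500 ms. Illusions may constrict the pupil while videos dilate it, and your last second could catch only the rebound, making the two look alike.

Next, fit diameter = a + b × time from about 400 to 650 ms and compare b within volunteers. Negative values reveal a constriction even when dip and recovery cancel in the mean. Evidence for these times is limited, so verify them with pilot recordings, especially if your images are brighter than the grey screen. Publish the full curves and say whether removing the first second changes your answer.

Do bring people back. Show each illusion alongside trials of a non-illusory version with similar luminance, colours, shapes, contrast and spatial frequency. Afterwards, collect motion ratings for every image, and compare people who did and did not see the same image move, checking that their gaze was equally steady. Call the effect perceptual only if those controls agree.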